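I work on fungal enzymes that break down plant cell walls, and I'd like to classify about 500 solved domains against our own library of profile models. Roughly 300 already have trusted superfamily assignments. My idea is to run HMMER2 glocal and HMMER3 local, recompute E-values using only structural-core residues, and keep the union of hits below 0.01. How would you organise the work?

Use your 300 assigned domains to find out whether one threshold can serve both programs. With SCOP queries and Pfam models it holds them to different standards, since HMMER3's wrong hits look stronger after core rescoring and need a roughly 100- to 1,000-fold stricter cutoff to pass at the same rate. Whether a custom library behaves that way is unknown.

Begin by writing down every model in your library that represents each superfamily. Run the assigned domains through both searches and the rescoring, with the settings you intend to keep. Score a hit as an error when its model lies outside the query's superfamily, but examine the most significant ones structurally, because a real distant relative should not push your threshold down.

Next, step from 0.1 to about 1e-8 in powers of ten. For each program, record what fraction of errors survive, how many survive per domain, and how many correct hits disappear.

Should both give similar, tolerably low error counts at 0.01, take your union as planned. If they don't, choose an allowance per domain, cut each program's list where it meets that allowance, and take the union afterwards.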